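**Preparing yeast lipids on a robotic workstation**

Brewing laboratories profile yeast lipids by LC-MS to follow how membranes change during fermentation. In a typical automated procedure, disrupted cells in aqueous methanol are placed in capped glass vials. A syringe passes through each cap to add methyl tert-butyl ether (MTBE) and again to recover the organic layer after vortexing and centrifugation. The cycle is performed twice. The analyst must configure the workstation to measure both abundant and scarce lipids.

Close the vials with plain PTFE discs that have no elastomer layer. Solvent should be assumed to reach every part of a pierced closure. In the familiar PTFE/silicone laminate, successive needle strokes split the protective film, and agitated MTBE draws polysiloxanes from the backing. These compounds can depress ionization and occupy fragmentation scans. Eliminating the backing can shrink their peaks a hundredfold or more, although the figure depends on supplier, solvent, and number of punctures.

The discs require a conical needle with a side opening, known as point style 5. Blunt needles occasionally core them, and conical needles that open at the bottom can still clog.

Although PTFE does not reseal, it serves well for prompt extraction. Add labeled standards at the outset and cool waiting vials to about 4°C. Weigh pierced vials over the longest wait, and do not assume they are fit for storage.

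Qualify the procedure with blanks that experience every piercing and mixing step. Polysiloxanes appear as peaks separated by 74.019 Da. Laminated septa remain appropriate for ordinary injection vials.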